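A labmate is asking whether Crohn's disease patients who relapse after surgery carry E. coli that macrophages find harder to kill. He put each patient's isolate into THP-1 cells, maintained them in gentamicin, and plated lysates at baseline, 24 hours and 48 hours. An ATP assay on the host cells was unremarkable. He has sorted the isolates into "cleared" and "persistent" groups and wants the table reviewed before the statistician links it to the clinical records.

A lysate count drops whether a bacterium is killed by its macrophage or leaves alive and meets gentamicin. His "cleared" group may therefore include isolates that simply exit often, which could create or conceal an association with relapse. The ATP result cannot exclude this, because scattered dying cells can eject bacteria while the well average stays normal.

Before handing over the table, he should repeat the infections as follows.

1. Lyse washed baseline wells after high-dose gentamicin to get L0. Keep separate wells in low-dose gentamicin for each harvest.
2. Two hours before harvesting, wash at least twice and change to antibiotic-free medium. Plate the final wash to detect carryover.
3. Collect all the supernatant before any further washing and plate it for S, spinning it down if bacteria are scarce.
4. Lyse the same well and plate it for L.
5. Check every isolate for multiplication in this medium, using timed colony counts of macrophage-free supernatant or microscopy. Optical density can miss the first divisions, and it is unsettled how soon released bacteria resume growth. If they divide within the window, shorten it and confirm that release is still detectable. Never leave the drug out overnight.

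The new table should rank isolates by retention, L/L0, with the release fraction, S/(S+L), and total viable recovery, (S+L)/L0, beside it. Low retention supports "cleared" only when release is also low. Isolates with low retention and high release should reach the statistician marked as unresolved.

Adding S does not restore bacteria killed before the window, so unchanged groups would not prove the original table sound. Estimating cumulative loss takes several windows, and live imaging helps separate ejection from detached infected cells. If release stays low and similar throughout, his groups can stand. Evidence on release rates comes from few isolates in one cell line, so he should not assume that the same happens in the bowel.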